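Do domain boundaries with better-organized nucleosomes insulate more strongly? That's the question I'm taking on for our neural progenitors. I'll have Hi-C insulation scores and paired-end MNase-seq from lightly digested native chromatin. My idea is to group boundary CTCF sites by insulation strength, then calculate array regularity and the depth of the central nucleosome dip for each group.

The dip is the score I can't take at face value. CTCF sites can produce central fragments around 122–137 bp, and a 130–200 bp filter admits some. If CTCF protects them, a well-bound boundary could look nucleosome-filled. They could also be fragile nucleosomes, and the evidence points different ways in different labs.

I'll therefore plot length against motif distance for each insulation group. I can't assume the sizes transfer, as they describe averaged signal from just one iPSC line and its neural progenitors. If no central cluster crosses into my window, I'll keep it. Otherwise, I'll score regularity from about 162–188 bp fragments, confirm that the arrays separate from the central peak, and count central fragments as their own variable.

A deep dip in the long fragments won't prove depletion, because I could have filtered out fragile nucleosomes. Nor will weak central signal prove CTCF is absent. Those claims need H3 ChIP at light and heavier digestion, plus CTCF ChIP in matched progenitors. For now, I'll relate insulation to flanking regularity and report central protection without assigning it a protein.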